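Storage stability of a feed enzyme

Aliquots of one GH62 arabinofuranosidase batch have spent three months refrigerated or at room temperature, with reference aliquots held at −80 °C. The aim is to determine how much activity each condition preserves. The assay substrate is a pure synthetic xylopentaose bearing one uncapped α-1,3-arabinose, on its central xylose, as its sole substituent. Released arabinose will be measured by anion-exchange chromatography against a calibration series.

Arabinose release will be read directly as enzyme activity. Low release can mislead when a substrate has arabinose or glucuronic acid on the xylose adjoining the target, because healthy GH62 may then fail where GH51 succeeds. This substrate has only one substituent, so that cannot occur and no GH51 comparison is needed.

1. Dilute all aliquots equally and assay them in triplicate at the same substrate concentration, pH and temperature.
2. Stop samples at several early times and subtract a blank without enzyme.
3. Fit the linear part of each time course.
4. Calculate the percentage of activity retained as 100 times the stored sample's slope divided by the reference slope.

GH62 specificity findings vary among laboratories, so the analyst should check that an extended reference digest converts this substrate to a product eluting with xylopentaose. A reduced slope will then be reported as activity lost in storage. The result will describe activity on isolated arabinose and will not predict complete debranching of feed xylan.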